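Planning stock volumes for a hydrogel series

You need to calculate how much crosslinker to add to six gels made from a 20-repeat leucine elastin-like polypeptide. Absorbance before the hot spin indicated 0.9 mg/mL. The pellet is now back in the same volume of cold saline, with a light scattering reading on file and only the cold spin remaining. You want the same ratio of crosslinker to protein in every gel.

Most people would mix, spin, and calculate from 0.9 mg/mL. However, short, hydrophobic chains can stay aggregated well below their assembly temperature, especially above roughly 0.4 mg/mL, so spinning removes protein and spoils your ratio.

Minimize warm time, including time on the bench. Bath sonicate on ice for an initial 30 minutes before the cold spin. Look for sizes below about 10 nm in unspun material at 5 °C, then spin and remeasure concentration. Success varies between labs, so first check an aliquot's supernatant and pellet by electrophoresis.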